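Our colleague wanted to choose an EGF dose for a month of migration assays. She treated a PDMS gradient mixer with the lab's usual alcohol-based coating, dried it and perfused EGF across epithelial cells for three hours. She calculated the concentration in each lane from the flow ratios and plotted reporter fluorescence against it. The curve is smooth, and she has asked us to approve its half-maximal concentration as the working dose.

Each point on this curve arises from whatever EGF remains after the medium has travelled along the mixer walls. Flow ratios ignore adsorption, so any loss makes the fitted half-maximal dose too high, however smooth the curve. Her coating does not settle the matter. Even the protein-repelling MPC polymer Lipidure-CM5206 can leave PDMS essentially unprotected when delivered in straight ethanol.

She should repeat the run with a bonded mixer coated from 1:9 (v/v) ethanol/chloroform containing 0.5 wt% of that polymer. The likely advantage is that the swollen silicone takes in chains and grips them as it shrinks. Blocking then outlasts ethanol cleaning and heat sterilisation, which suits a month of reuse.

The solution should go briefly through the mixer alone, in a hood, using glass and PTFE. She must dry it until its dimensions return and weight loss ends, then sterilise and rinse it.

Before refitting, she should measure outlet EGF across her dose range and plot against those values. The coating's sparse evidence comes from albumin, and any collagen beneath her cells may still capture growth factor. Approval should wait until then.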